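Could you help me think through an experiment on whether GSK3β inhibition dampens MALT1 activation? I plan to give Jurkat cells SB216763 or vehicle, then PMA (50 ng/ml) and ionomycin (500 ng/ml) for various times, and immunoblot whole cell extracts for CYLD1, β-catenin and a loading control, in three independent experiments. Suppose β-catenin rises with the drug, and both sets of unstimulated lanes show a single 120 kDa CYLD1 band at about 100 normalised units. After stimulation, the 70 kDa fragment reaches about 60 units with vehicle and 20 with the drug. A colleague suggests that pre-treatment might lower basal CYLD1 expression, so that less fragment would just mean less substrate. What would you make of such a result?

The amount of fragment depends on both protease activity and available substrate, so the colleague's suggestion is reasonable in principle. To explain a fall from 60 to 20 units by substrate alone, however, pre-treatment would have to reduce starting CYLD1 to roughly a third of the vehicle level. The unstimulated lanes test exactly this, and both show about 100 units of full-length protein. A small difference hidden by blotting error could not account for a threefold change. Whole cell extracts also make loss into a discarded fraction unlikely.

A second possibility is that the drug speeds removal of the fragment without affecting its production. That would require a substantial new route of degradation, and nothing here points to one, particularly as GSK3 inhibition more often stabilises proteins. The same blots provide a check, since reduced cleavage should leave more 120 kDa protein in the drug-treated lanes across the time course.

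The remaining question is attribution. The rise in β-catenin shows that GSK3 was inhibited, but SB216763 inhibits GSK3α as well as GSK3β, and engagement of the intended target does not exclude others. This limits the wording more than the finding. A structurally unrelated inhibitor and GSK3β knockdown would support an isoform-specific claim.

The result is best read as reduced stimulus-induced CYLD1 cleavage, with about two-thirds less fragment formed from the same starting amount of substrate. Since MALT1 is the established protease for this cleavage in stimulated Jurkat cells, it supports the conclusion that GSK3 inhibition dampens MALT1 activation, whether at the CARMA1–BCL10–MALT1 complex or upstream of it. The lower-expression explanation is answered by the unstimulated lanes, which should be shown beside the stimulated ones with both bands quantified.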